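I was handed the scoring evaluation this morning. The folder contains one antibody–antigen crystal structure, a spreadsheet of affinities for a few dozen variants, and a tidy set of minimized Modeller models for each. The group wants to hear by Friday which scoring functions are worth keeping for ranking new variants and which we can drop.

What would a bad number tell me? Only that the score fails on this builder's structures. The close template is tempting reassurance, but if the models share a backbone error after minimization, neither repacking nor averaging will remove it. I could be hiding half of a score's achievable correlation, though I can't assume that holds here.

So I need Rosetta models too, about twenty per variant, with matching template and minimization. I'll correlate average scores with RT ln Kd for each builder, and recommend whichever pair holds up on variants I've kept back.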